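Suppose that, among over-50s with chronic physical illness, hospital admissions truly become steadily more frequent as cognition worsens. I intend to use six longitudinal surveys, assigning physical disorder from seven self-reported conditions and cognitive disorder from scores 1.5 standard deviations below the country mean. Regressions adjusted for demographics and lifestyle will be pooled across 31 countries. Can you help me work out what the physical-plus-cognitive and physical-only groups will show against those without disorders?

Start with what your cut-off does to a steady gradient. Among physically ill people, those more than 1.5 standard deviations below their country's mean have worse cognition than the rest, so on your premise they have more admissions. You might worry that the threshold is arbitrary and misclassifies people near it. Moving it would change the size of the contrast, and noisy scores would dilute it, but reversing it would require the low scorers to have better cognition on average, which is implausible. Milder impairment simply stays in the physical-only group and contributes to its rate.

The other thing I would weigh is whether you see everyone's admissions. If these are self-reported, people with poor memory may omit some, and the most impaired may drop out or be unable to take the tests. As a rough illustration, a true rate ratio of 1.4 between your two groups would vanish only if the impaired group's admissions were captured about 30% less completely. Some loss is likely, but overnight stays are memorable and many low scorers in community surveys do not have dementia, so I would expect it to narrow the gap without closing it. Comparing any admission with the number of admissions, and using proxy reports where available, would help you gauge this.

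You should expect both groups to have more admissions than people without disorders, with the physical-plus-cognitive group highest and the physical-only group in between. Adjustment for age and education will probably shrink the difference, and individual countries may be noisy, but the pooled ordering should hold. Your premise does not fix the effect sizes. Test the two groups directly against each other, and describe the difference as an average association across the cut-off, since it does not imply a jump in risk at that score.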